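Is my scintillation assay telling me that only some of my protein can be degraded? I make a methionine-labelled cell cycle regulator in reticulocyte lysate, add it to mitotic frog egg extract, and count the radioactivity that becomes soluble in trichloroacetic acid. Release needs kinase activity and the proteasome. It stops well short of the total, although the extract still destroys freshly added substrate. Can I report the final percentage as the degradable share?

Not yet. Your protein may have picked up phosphates while it was being translated. For a substrate that is destroyed when partly phosphorylated but spared when heavily phosphorylated, that pushes more molecules into the spared state. They stay in your acid pellet, and the percentage comes out low.

Take a fresh translation and set some aside. Give the rest half an hour at 37°C with alkaline phosphatase attached to agarose, checking on a gel that you used enough to leave just the fastest band. Put both samples through desalting spin columns. That removes free methionine, lowering your background, and catches the beads, whereas dissolved phosphatase would go on working in the extract.

Now run them together in one extract, with comparable counts and the same amount of lysate. Calculate release as (soluble counts at time t minus soluble counts at zero) divided by initially precipitable counts.

If the treated sample releases more, and a gel shows its top band forming later, your original number was biased. If not, carry on untreated. This behaviour is known from only one protein, so don't assume either outcome.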